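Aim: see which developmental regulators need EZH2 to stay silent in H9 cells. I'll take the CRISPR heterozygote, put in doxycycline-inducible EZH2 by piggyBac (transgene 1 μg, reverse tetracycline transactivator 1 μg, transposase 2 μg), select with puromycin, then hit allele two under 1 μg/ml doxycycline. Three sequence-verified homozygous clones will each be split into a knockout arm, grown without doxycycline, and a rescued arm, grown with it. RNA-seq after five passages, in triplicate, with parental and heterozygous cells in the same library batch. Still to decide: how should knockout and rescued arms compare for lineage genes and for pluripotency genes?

Because allele two is disrupted under doxycycline, your rescued arm should never have lost EZH2. It only has to maintain silencing, and splitting each clone controls for insertion sites and background mutations.

One concern is that transgene leak or silencing could narrow the contrast. Leak would have to sustain substantial H3K27me3 through five passages of dilution, which is unlikely, while silencing would have to affect much of the rescued culture. An EZH2 and H3K27me3 stain at harvest covers both.

Another is spontaneous differentiation in the knockouts. A small differentiated minority can produce large fold increases in normally silent genes, so some hits may be indirect. However, halving a pluripotency transcript this way would require roughly half the culture to lose it, which is unlikely in maintained colonies. Costaining key hits with OCT4 will show which cells express them.

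I expect knockouts to show clearly higher expression of a subset of Polycomb targets, especially mesoderm and endoderm regulators such as GATA4, GATA6, SOX17 and FOXA2, with rescued cells close to parental and heterozygous cells. Many other targets will stay silent for lack of activators. POU5F1, NANOG and SOX2 should be broadly similar between arms, at most modestly lower in knockouts.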